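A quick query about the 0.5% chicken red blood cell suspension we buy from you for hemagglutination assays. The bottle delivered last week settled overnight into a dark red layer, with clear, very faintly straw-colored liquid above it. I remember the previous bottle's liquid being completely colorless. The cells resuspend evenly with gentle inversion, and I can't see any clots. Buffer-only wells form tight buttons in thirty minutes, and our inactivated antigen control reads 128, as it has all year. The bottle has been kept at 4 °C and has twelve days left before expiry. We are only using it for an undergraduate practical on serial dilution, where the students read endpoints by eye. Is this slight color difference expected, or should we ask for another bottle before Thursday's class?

A faint straw tint is expected, and you do not need another bottle for Thursday. Red cells release a little hemoglobin during storage, so the liquid can vary from colorless to pale yellow between bottles. Your tight buttons and unchanged control titer of 128 show that the cells are working properly.

For the class:

1. Keep the bottle at 4 °C, away from the back wall of the refrigerator, where it could freeze.
2. The day before, run the buffer-only wells and antigen control once more. A reading within one twofold dilution of 128 is normal variation.
3. On Thursday, invert gently until evenly mixed and pour off only what you need, so that shared pipettes stay out of the stock.
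4. Have students swirl their portion just before dispensing, because settling gives uneven buttons.
5. Read after about thirty minutes at room temperature. If an endpoint is unclear, tilt the plate, as unagglutinated cells will run in a teardrop.

Please ask for a replacement if the liquid turns distinctly pink or red, stays cloudy after the cells settle, or smells off, or if the cells clot, turn brown or stop forming buttons. Otherwise, you can use the bottle through to its expiry date.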